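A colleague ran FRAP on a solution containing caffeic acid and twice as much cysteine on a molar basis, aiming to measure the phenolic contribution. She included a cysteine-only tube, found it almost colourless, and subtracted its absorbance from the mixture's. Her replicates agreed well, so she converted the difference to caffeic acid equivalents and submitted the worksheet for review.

Thiols that barely register in FRAP can still multiply a phenol's signal, often twofold and for this pair up to about fivefold. Her subtraction leaves that bias intact, and simple recycling arithmetic would probably undercorrect it. She should repeat the assay, adding 2.5 moles of mercury(II) acetate per mole of cysteine before the reagent. The blank must remain unchanged, and a masked standard mixture should match caffeic acid alone within about 10%. Mercury is highly toxic and requires hazardous-waste disposal. For an additive total, she should use CUPRAC.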